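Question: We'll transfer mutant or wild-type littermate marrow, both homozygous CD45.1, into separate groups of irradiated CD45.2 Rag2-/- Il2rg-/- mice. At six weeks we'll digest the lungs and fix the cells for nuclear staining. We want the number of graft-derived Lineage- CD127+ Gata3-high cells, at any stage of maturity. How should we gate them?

Best answer: Counting a graft's output in a nominally empty host can go wrong when leftover resident cells are indistinguishable from the new ones. This strain can have Gata3-high ILC-like cells in the lung, although not all labs see them. With a shared CD45 allele, they would inflate the count, and you'd need to check your colony's untransplanted mice and require ST2 and CD25 to exclude them.

Both of your donors, though, carry an allele that the host lacks, so resident cells can't be mistaken for theirs. Use ordinary congenic gating. Take live singlets, then CD45.1+ CD45.2- cells, then Lineage- CD127+ Gata3-high RORγt- cells. Convert to numbers per lung, and report them as donor-derived.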